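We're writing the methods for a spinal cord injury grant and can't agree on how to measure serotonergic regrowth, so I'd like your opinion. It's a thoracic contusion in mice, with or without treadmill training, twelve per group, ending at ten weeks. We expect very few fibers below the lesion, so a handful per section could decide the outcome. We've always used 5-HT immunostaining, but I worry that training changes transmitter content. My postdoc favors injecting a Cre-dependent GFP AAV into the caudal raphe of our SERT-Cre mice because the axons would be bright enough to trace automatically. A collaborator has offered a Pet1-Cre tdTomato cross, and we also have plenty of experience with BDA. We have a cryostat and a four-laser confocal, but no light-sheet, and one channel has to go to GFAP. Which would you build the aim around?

I'd build the aim around the Cre-dependent GFP AAV in SERT-Cre mice, with axon identity confirmed by co-staining. Its signal is independent of transmitter content, and adult injection largely restricts labeling to serotonergic neurons. The Pet1 cross avoids surgery and is a reasonable fallback, but marks developmental lineage, including some nonserotonergic neurons. BDA lacks specificity.

1. Pilot a membrane-targeted GFP, using roughly 200 to 300 nl at two or three caudal raphe sites. Inject three to four weeks before contusion, and check the cords of injected Cre-negative controls for leak.
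2. Randomize after injury, balancing early locomotor scores.
3. Cut serial 30 micron sagittal sections and stain for GFP, 5-HT, SERT and GFAP. Even FLEX vectors can express without Cre, and a few nonserotonergic axons could skew counts this small.
4. Count crossings blind at fixed distances beyond the GFAP border in every section. Require SERT or 5-HT to follow each GFP fiber through successive confocal planes. Accepting either reduces dependence on transmitter content. Report GFP-only fibers separately as unconfirmed, since genuine axons can stain weakly. With so few fibers, verify automated traces manually, since lesion macrophages autofluoresce.
5. Normalize to confirmed GFP axons well rostral to the injury to correct for transduction, and analyze by animal.

Contusions spare axons, so measure the surviving rim and describe the outcome as regrowth or sprouting. An early post-injury cohort would establish how much was merely spared.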